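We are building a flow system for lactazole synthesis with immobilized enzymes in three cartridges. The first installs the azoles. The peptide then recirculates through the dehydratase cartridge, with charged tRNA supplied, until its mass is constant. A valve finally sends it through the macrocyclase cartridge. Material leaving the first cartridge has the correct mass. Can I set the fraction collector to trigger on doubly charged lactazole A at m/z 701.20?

That trigger would probably discard most of your product. Your peptide finishes dehydration before meeting the macrocyclase, so all five free serines can react despite the correct azoles. Expect mainly Dha4-lactazole, 18 Da light, at m/z 692.20.

Sample the loop before switching the valve. A dehydration loss of 90 Da instead of 72 Da confirms the extra reaction. Monitor 692.20, 701.20 and 710.21, since immobilization may alter the balance.

Combining only the last two cartridges should favor the product that is 18 Da heavy. For native lactazole, let the precursor meet all enzymes together.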